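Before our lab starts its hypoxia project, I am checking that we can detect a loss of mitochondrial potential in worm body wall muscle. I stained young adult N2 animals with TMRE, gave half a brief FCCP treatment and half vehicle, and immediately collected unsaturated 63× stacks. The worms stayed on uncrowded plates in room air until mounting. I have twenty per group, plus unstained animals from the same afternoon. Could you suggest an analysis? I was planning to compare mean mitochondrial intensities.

A quick result from automatic thresholding could understate the FCCP response, because the dimmest mitochondria would drop out of the measurement. Provided you keep them in, your plan to compare means is right.

Mean intensity does become questionable after severe hypoxia. That treatment produces mitochondrial protein aggregates, which TMRE stains as bright puncta even in N2. They can raise the average and disguise depolarization, so they need to be excluded and counted on their own. Your animals, however, stayed in room air, where such puncta are rare. Neither group had the exposure that produces them, so you can use the ordinary analysis.

1. Code the filenames so that you do not know the treatment while drawing regions.
2. Measure muscle background in the unstained animals at the same acquisition settings, and subtract that constant from every image.
3. Choose individual slices in which the muscle is in focus, using comparable body regions and depths in all animals.
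4. Draw permissive mitochondrial masks by the same rule in both groups, and view the overlays. If FCCP leaves too little signal to trace mitochondria, outline whole muscle cells in both groups instead.
5. Calculate the mean across the entire mask, giving one value per worm.
6. Divide each value by the average of that afternoon's vehicle group.
7. Plot the individual animals and report the difference with a confidence interval. Repeat on other days to check that it is reproducible.

There is no reason to add a spot filter here. It could discard small, round mitochondria whose fluorescence belongs in your result.

A strong fall with FCCP can be read in the usual way, as depolarization, and shows that your staining responds to potential. If the fall is weak, check drug delivery, dye loading and background before you rely on the assay.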